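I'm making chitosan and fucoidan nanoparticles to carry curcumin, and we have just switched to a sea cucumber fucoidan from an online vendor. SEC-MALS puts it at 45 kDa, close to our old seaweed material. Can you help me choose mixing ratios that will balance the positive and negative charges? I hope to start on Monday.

Confirm that the new powder contains fucose and sulfate before you mix anything. Your particles depend on sulfate's charge, and a product containing no fucoidan can still produce a reasonable SEC-MALS value.

Have a facility hydrolyze a portion and quantify its sugars, measure carbon and sulfur, and check for infrared absorption at 1210–1260 cm⁻¹. If fucose is plentiful and both sulfate tests agree, plan your ratios using sulfates per sugar ≈ 2.25 × (%S/%C). This assumes six-carbon sugars with all sulfur present as bound sulfate. If either ingredient is missing, buy another lot and verify that one.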